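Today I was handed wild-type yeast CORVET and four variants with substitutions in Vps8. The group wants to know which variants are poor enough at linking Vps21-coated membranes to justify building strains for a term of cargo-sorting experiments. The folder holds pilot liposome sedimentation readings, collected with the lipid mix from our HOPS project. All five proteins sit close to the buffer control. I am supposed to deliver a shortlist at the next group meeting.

I should repeat the comparison at 10 mol% PI3P in the complete dilinoleoyl vacuole mimic before shortlisting anything. HOPS recipes usually carry 1–2 mol%, five to ten times too little for efficient CORVET tethering. If the wild type barely works, a damaged variant has no signal to lose, and I would be choosing strains by ranking noise.

PI3P is expensive, so I am tempted to economize elsewhere. However, neither bare dilinoleoyl PC/PE nor a palmitoyl-oleoyl background will do, even with high PI3P. Only the PC should give way.

1. I will combine, in mol%, long-chain PI3P (10), soy PI (18), ergosterol (8), diacylglycerol (1) and fluorescent PE (1) with the dilinoleoyl forms of PC (37.6), PE (18), PS (4.4) and PA (2), and extrude one batch to 100 nm.
2. I will supply prenylated Vps21–GDI at one Rab per 1,000 lipids, hold it at 30 °C for 30 minutes in 1 mM GTP and 20 mM EDTA, and then add 25 mM magnesium chloride.
3. Each complex, at 100 nM, gets 10 minutes at 27 °C with 0.17 mM lipid. Buffer-only and Rab-free tubes run alongside.
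4. After 5 minutes at 2,500 × g, I will score tethering as 1 − (supernatant fluorescence / pre-spin fluorescence).
5. Once the wild type clearly beats both controls, I will shortlist variants that reproducibly fall below it.

The basis for 10 mol% is slim, and the requirement could move with curvature, Rab density or protein concentration. If the wild type stays weak, I will verify the mixture and titrate PI3P through 10 mol% and beyond, using 47.6 minus that percentage for PC. I must also avoid presenting this level as physiological. Whether the variants affect sorting in cells is for the strains to answer.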